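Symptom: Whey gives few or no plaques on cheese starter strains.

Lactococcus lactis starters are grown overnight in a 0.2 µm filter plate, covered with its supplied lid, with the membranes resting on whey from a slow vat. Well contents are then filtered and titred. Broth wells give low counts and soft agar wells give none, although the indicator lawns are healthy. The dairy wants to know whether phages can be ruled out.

Not yet. Wells under a loose lid can lose liquid even while touching whey, which lowers broth titres and can abolish recovery from agar. Repeat with adhesive PCR film pressed onto every rim, leaving no vents and putting no pressure on the membranes. Phages enter without evaporation pulling them in. Evidence for this fix comes from a different host, so include whey spiked with a known starter phage at 10^6 PFU/mL. Host wells should finish well above the reservoir titre. Compare starting and final volumes, and reseal and rerun if they fall.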